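Does a drug's effect tell you what its target was doing?

Microscopists studying DNA replication count forks that have backed up. When the nuclease inhibitor mirin restores missing ones, they infer that these were being degraded. Yet mirin also suppresses gaps left by a competing restart pathway, possibly steering more forks into backing up, so the rescue can overstate degradation.

Any readout fed by rival processes is open to this confusion, including those on our imaging rigs. Consider this request.

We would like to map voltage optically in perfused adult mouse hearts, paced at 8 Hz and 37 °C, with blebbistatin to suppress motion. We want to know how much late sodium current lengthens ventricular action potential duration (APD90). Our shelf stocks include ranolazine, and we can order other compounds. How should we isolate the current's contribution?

Whatever blocker you choose, you will be judging one process from an outcome that several control, and anything else it reaches will be charged to that process. Like the fork count, APD90 reflects a contest, here between inward and outward currents. A drug that weakens both could make late current look irrelevant. Where mirin may exaggerate a process, this would conceal one.

In isolated mouse ventricular myocytes at 1 Hz, 30 µM ranolazine lengthens APD90 while inhibiting late current. Mice have little IKr, the potassium current it is known to block, so other currents are presumably responsible. The more selective eleclazine shortens APD90 even in healthy cells, pointing to a role for basal late current. Rapidly paced hearts may behave differently, so we advise a pilot.

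Start with 10 µM eleclazine, include wild-type hearts, and run vehicle hearts for the same duration. Express changes relative to each heart's baseline, and verify block in voltage-clamped myocytes. If you also try ranolazine, do not read a failure to shorten as evidence against late current.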